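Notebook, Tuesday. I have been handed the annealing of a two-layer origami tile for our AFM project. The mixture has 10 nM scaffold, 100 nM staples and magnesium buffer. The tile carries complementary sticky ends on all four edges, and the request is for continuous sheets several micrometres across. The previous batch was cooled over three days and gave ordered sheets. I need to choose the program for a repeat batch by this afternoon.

Would a shorter run be better? If I needed separate tiles, I would find their folding window by scattering and chill straight afterwards, because extra warm time appears to join finished origami together. But these tiles are meant to join, and I have no monomer yield to protect. Slow cooling after folding lets wrong edge contacts come apart and ordered sheets grow. Chilling early would cut that growth short. I will repeat the three-day ramp, pipette the product gently and check sheet size and order by AFM as before.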